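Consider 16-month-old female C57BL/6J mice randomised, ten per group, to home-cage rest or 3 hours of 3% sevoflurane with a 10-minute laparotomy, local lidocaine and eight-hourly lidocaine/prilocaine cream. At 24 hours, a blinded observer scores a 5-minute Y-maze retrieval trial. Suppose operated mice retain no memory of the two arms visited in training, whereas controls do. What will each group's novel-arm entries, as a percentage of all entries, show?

A mouse that remembers the two training arms tends to favour the one that was previously closed. A mouse with no memory of them finds all three equally unfamiliar, so it should make about a third of its entries into each.

Could soreness or residual drug effects produce the same score by reducing movement? Sevoflurane clears quickly, so meaningful sedation at 24 hours is unlikely, and the local anaesthetics should have little sedative effect at ordinary doses. The wound may still reduce activity, but the score is a proportion of each animal's own entries. Four novel entries out of twelve and seven out of twenty-one both give 33%. Moving less makes the score noisier without favouring any arm. It would become misleading if mice barely left the start arm, which is unlikely over five minutes, a day after a brief laparotomy with analgesia. The total entry counts will show this directly.

The operated mice should therefore average close to chance, about 33% novel-arm entries, even if they make somewhat fewer entries overall. Controls should average above chance, at a rough estimate of 40–50%, depending on the strength of their memory at this age. Individual scores may overlap with ten mice per group, but the expected pattern is a novel-arm preference in controls and none after surgery.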